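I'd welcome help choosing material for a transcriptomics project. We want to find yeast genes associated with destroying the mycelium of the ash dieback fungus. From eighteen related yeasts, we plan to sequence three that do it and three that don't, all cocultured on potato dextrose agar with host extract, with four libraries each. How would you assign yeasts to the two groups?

Your groups are defined by the target's fate, and what a coculture most readily shows is its extent. Those can come apart, since something prevented from growing may be intact, and something destroyed may have grown freely until then.

If you sort on colony diameter, your "destroyers" may only be restraining the fungus, while your comparison group contains true killers, which possibly lyse it after it has expanded. The genes you want could then be active on both sides and vanish from the contrast.

Assign the groups by whether the fungus grows again once removed. Pair all eighteen with two or more pathogen strains in triplicate, including pathogen-only plates and a non-antagonistic isolate, because even a harmless neighbour makes colonies smaller. Record inhibition before the controls fill the dish. Paling, which can take about ten days, is a useful hint, but transfer an equal plug of mycelium from every plate to fresh medium regardless, avoiding the yeast. Read regrowth after about two weeks, setting aside plugs that yield yeast. Then pick three yeasts with regrowth near zero and three with regrowth near the control's, matched for inhibition if possible. Killing can be strain-specific, so sequence each with the same pathogen strain on which you based the grouping.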